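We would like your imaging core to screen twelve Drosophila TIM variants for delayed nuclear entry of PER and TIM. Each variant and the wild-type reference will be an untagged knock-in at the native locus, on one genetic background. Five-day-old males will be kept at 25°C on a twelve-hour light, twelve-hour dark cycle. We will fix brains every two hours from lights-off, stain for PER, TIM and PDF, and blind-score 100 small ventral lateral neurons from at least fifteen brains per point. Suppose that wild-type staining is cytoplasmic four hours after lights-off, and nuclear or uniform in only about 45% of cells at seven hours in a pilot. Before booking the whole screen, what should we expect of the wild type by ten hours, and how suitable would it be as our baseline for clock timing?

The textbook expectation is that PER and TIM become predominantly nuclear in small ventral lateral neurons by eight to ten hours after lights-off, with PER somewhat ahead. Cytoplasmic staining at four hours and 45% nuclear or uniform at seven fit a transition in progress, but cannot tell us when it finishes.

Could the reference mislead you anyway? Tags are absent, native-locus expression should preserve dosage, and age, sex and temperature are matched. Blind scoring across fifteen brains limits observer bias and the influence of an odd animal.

Is anything in the pilot left unexplained by a normal clock? I see nothing. These are the pacemaker neurons themselves, making untagged protein from its own locus, and a wait of several hours in the cytoplasm is part of their ordinary cycle. Seven hours falls within the usual transition, so a mixture of cytoplasmic, uniform and nuclear cells is what a healthy reference should show.

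Would that reference let you see a delay? Your six- and eight-hour samples bracket its apparent midpoint, and the ten-hour sample comes two hours before light triggers TIM degradation. A variant running a couple of hours late should therefore trail visibly, although much smaller shifts may escape two-hour sampling.

I expect the large majority of wild-type cells to be predominantly nuclear by ten hours, most clearly for PER. I am confident of that pattern, though less so of any exact percentage, because it rests on normal fly biology rather than extrapolation from two points. The wild type is a suitable baseline, and I would book the screen as designed, treating brains as the independent replicates when comparing lines.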